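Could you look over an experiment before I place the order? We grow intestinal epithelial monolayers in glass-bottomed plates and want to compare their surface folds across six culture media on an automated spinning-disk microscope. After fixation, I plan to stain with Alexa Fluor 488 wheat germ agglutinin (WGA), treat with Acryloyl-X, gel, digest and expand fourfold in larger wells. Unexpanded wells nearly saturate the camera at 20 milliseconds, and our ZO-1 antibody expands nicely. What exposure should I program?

Change the label before choosing an exposure. WGA carries few lysines for Acryloyl-X to grip, so expect poor retention despite your bright wells and successful antibody. Order biotinylated WGA and follow it with acrylamide-modified streptavidin, washing after each. Do both before gelation, so that the streptavidin fixes the pattern into the polymer. Anchor, gel and digest, rinse out the enzyme, then stain with a biotin-coupled fluorophore, wash and expand. Not every lab sees the same benefit, so compare a few wells against direct-label and lectin-free wells. Program your exposure from those expanded gels.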